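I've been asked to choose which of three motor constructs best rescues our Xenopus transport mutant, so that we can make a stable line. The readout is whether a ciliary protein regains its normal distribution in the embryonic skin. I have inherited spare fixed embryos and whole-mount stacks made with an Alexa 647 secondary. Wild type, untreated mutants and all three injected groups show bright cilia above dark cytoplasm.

I can't rank rescue with a stain that doesn't separate mutant from wild type. Residual transport could fill the cilia, while any cytoplasmic loss stays below detection. I'll stain the spares with biotinylated secondary, then avidin-biotin-peroxidase, then fluorescent tyramide. First I need wild-type cytoplasm above background without a plateau, checked against target-depleted and no-primary embryos. Then every group gets identical development. This may not work for our protein, so I'll run the old stain alongside. Only if untreated mutants differ will I rank the constructs, and the nonlinear signal rules out quoting percent rescue.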